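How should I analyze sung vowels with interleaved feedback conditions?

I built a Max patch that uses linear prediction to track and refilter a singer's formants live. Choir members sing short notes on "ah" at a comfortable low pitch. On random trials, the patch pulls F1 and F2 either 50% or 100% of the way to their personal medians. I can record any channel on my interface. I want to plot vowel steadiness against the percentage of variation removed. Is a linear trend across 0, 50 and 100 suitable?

Those percentages are instructions to the patch, and you need to find out what reaches the ears before using them as an axis. A singer's natural deviations are small. As you try to cancel them, errors in the live estimates and filters can become most of what is left. A full clamp can retain something like half the measured deviation. Support for that size is limited and does not cover your patch, so calibrate it yourself.

1. Record the microphone and a loopback of the headphone feed. Run both through an independent offline tracker, such as Praat.
2. Average formants over the same part of each note, for example 40–60%. Add 5–30% if steadiness includes correction during the note.
3. Take offline baseline medians for each singer, vowel and window. Convert both formants with c = 1200 × log2(F / median), and combine them as D = sqrt(c1² + c2²).
4. For each singer and condition, calculate R = mean heard D / mean produced D.
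5. Pilot the 100% pull, which is gain 0, first. It may turn out to be your halfway condition. To deliver half, weaken the pull only if R comes out clearly under 0.5.
6. Check that the 0% pull gives R near 1. View the tracks too, because offline errors or a steady offset can push R up. Showing that the patch magnifies accurately would not validate its attenuation.
7. Fix a failure rule before recruiting, such as R of at least 1 under attenuation, and publish the ratios for all singers.

Then plot steadiness against R. Your conditions may be much closer together than their labels suggest. A flat trend would show no detectable effect over that measured range, leaving open whether singers use the deviation that remains.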